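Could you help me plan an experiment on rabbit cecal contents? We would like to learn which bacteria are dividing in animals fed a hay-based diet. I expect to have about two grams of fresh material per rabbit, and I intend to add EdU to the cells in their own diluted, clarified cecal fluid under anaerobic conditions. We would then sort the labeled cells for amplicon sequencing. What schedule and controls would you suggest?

Using the sample's own fluid is the obvious approach, but it risks leaving you nothing to sort. Fecal bacteria from healthy C57BL/6 mice show essentially no labeling in their diluted supernatant, while a 1:1 mixture with reduced BHI labels almost like pure broth. Rabbit cecal material may behave differently, so begin with a pilot.

Divide washed cells among your fluid mixed 1:1 with reduced BHI containing hemin, a couple of other ratios, and pure broth. Give each 20 µM EdU for three anaerobic hours at 37°C, with matching no-EdU tubes. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and stain with SYBR Green. For each medium, subtract the clicked control background from the positives and divide by all DNA-stained cells.

In the main experiment, sequence positives, sheath fluid, starting material and the whole incubated community, using the last as your enrichment reference. Remember that unlabeled taxa may still be dividing.

Adopt the 1:1 mixture if it labels about as well as broth in your pilot.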